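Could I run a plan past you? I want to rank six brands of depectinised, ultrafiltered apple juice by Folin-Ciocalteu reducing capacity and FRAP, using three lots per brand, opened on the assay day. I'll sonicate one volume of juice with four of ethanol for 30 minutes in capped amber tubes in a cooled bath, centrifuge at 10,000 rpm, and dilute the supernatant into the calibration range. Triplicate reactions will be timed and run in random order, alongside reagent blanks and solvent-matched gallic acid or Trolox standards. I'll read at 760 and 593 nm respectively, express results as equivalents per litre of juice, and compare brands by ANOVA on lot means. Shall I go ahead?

Your blanks and standards will check the colour chemistry, but they cannot show whether reducing material was discarded with the pellet, so I am looking there first. Four volumes of ethanol gives roughly 80% solvent, which precipitates pectin and could carry associated phenolics down with it. In cloudy juices, that loss might vary enough to reorder brands. Yours are depectinised and ultrafiltered, however, so little polymer or pulp remains, and the small phenolics should stay dissolved.

Oxidation during sonication would be similarly hidden. Ascorbate is the most vulnerable component, but the juice is acidic and freshly opened, and the tubes are capped, amber and cooled. Processing should also have removed or inactivated most polyphenol oxidase. I would expect any loss over 30 minutes in a bath to be small.

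I then wonder whether added vitamin C could put a phenolic-poor brand on top. It could, and because both assays respond to it, their agreement would not expose the cause. That would undermine a claim about total phenolics, but you are ranking reducing capacity, to which ascorbate properly contributes. Sugars can add a little Folin signal, although their response is weak and their concentrations should be broadly similar across brands.

Finally, ethanol can alter colour development or cause haze with the carbonate in the Folin reaction. Dilution should make haze unlikely, and solvent-matched standards cover the effect on colour. Some phenolics keep reacting in FRAP, but fixed timing keeps the readings comparable, and both wavelengths are appropriate.

I would go ahead as planned. I am fairly confident that, with these clarified juices, there is little risk of the preparation distorting the ranking of reducing capacity.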